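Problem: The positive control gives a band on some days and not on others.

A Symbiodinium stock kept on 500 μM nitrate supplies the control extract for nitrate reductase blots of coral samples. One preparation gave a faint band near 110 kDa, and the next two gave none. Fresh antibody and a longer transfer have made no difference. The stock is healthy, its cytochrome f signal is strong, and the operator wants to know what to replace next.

Cause: This pattern commonly arises when control cells have a constant, ample nitrate supply. Their nitrate reductase sits near or below the detection limit, even while they grow on nitrate and the assay works properly.

Remedy: Replace the extract with one from starved, freshly resupplied cells.

1. Put three or more exponential cultures into nitrogen-free medium for four days, sampling before and afterwards.
2. Give a portion of each 500 μM nitrate as its only nitrogen source. Keep separate 500 μM ammonium and nitrogen-free portions for comparison.
3. Provide light at roughly 150 μmol photons per square metre per second.
4. Pellet at three and six hours and process immediately. Cells left without nitrate can lose the band within six hours.

The best timing may differ in your strain, so adjust it until the rise is reproducible.

Verification: Load purified plant nitrate reductase alongside. Suspect the blot if that lane is empty. If it works but the resupplied cells show nothing, examine the induction conditions, the extraction, and whether the antibody recognises the algal protein.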